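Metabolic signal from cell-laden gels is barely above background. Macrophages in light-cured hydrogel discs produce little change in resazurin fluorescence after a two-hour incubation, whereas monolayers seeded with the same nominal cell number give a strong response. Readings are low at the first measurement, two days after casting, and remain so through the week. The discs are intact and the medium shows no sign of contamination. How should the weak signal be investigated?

The likeliest causes are cell loss during encapsulation and slow dye exchange. Live/dead staining through a disc's depth separates them fastest.

1. If cells are mostly dead, check viability after harvesting, precursor exposure and curing. Use gentler detachment or reduce light or initiator, depending on where it drops. For THP-1 in PEG, try casting monocytes, which can survive encapsulation better, then differentiating in the gel (200 nM PMA, 72 hours). The benefit varies between labs, so compare viability both ways.
2. If cells are sparse, measure DNA against the intended input. Count after harvesting and remix while casting.
3. If live cells are plentiful, incubate for four to six hours with gentle shaking and read the supernatant separately. Incubate blank gels in already reduced reagent to check for dye trapping.

If signal stays low, the cells may simply be less active in 3D. Use thinner discs, more cells or less assay medium, or switch to a 3D ATP assay on crushed gels.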